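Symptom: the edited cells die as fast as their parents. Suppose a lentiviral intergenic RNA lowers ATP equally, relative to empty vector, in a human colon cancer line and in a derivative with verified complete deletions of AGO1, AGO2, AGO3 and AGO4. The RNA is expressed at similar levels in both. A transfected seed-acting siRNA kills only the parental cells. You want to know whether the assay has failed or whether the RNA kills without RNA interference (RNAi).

Diagnosis: The assay is working, and the RNA does not need RNAi to kill these cells.

When this pattern misleads: Trouble arises when Ago2 alone is removed. In HCT116 derivatives, that blocks the toxicity of transfected seed-acting siRNAs while lentiviral shRNAs keep theirs. One possible reason is that expressed guides use the remaining Argonautes. Results differ between labs, so an Ago2-only experiment calls for a check in the cells at hand, and a failed rescue counts only if a similarly expressed seed-acting control is rescued.

Why it is sound here: Your derivative lacks all four Argonautes. A guide needs one of them to repress its targets through RNAi, regardless of its sequence, potency, abundance or delivery. Any toxicity left in these cells must come from another process, so the interpretation does not depend on the siRNA being a good stand-in for your transcript.

Action: Keep the comparison with empty vector as it stands. Report that the toxicity does not require Argonaute-mediated RNAi, and move on to other mechanisms.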